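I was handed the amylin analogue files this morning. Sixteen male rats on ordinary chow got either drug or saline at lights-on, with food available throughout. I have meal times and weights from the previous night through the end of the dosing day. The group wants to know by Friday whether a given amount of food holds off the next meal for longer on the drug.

My first thought is minutes waited per gram eaten, but a small meal may land on a half-full gut. I would be crediting that snack with the work of earlier meals, and with whatever time a rat waits anyway. If the drug shrinks meals, that alone could inflate the ratio.

So I need fullness at each meal's end. I will start from zero after a long pause in the previous night's record and carry it through lights-on:

x_end = max(0, √(previous x_end) − k × gap/2)² + grams.

The gap runs from the previous meal's end to this one's start. Lacking emptying data, I will pick the k that best predicts held-out saline intervals and apply it to everyone.

Each rat supplies few daytime meals, so I will pool complete light-phase intervals in `interval ~ fullness * group + (1 | rat)`. I want the slopes and the predicted waits at matched fullness, rerun with k halved and raised by half.

Amylin can slow gastric emptying, which could mimic greater sensitivity to fullness. Distinguishing those will need an independent emptying measurement.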